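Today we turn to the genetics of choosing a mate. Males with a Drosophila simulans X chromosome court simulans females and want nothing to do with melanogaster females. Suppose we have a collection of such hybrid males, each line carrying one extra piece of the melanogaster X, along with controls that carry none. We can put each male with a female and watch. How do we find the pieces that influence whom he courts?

You might offer him a melanogaster female, but think of a door with several locks. She probably carries several cues, each enough to deter him. A segment can open one lock and the door stays shut, so an important line scores zero like all the rest.

Offer an F1 hybrid female instead. She has the melanogaster pheromone, but she is less forbidding. This approach has little evidence behind it so far, so check first that your controls court her occasionally and that a whole melanogaster X makes her the favorite. Then give half of each line F1 females and the other half simulans females.

Now, what do we compare? Duplication carriers may court only half as often as controls, or less, and reluctance is easily mistaken for changed taste. So stay within the line. Take the fraction courting F1 females and subtract the fraction courting simulans females, using Fisher's exact test with Holm correction across lines. Ordinary lines should come out negative. The one you pursue is significantly positive.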